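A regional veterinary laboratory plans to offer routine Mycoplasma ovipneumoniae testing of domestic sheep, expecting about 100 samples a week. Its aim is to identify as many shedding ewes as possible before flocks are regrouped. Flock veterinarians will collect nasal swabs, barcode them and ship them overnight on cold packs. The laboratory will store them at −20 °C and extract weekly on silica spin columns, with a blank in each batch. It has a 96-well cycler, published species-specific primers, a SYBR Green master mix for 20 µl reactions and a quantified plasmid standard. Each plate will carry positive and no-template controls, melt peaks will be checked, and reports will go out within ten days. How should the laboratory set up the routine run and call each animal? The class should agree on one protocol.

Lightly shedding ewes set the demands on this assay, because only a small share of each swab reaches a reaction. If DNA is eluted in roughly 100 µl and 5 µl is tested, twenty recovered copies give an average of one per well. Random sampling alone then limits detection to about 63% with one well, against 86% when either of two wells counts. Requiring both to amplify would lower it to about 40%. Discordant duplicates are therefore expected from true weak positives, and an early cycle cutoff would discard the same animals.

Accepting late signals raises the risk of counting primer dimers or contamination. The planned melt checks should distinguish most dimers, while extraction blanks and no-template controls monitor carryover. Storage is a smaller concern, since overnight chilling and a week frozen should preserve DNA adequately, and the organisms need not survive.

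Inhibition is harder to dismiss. Does more extract really mean more sensitivity? That seems safe because columns purify DNA and dilution discards target, but nasal swabs carry mucus, debris and abundant host DNA. Reasoning only raises the possibility of interference. A small amount of experimental evidence from such samples indicates that neat column extracts can lose their signal entirely, and that a 1:10 dilution can reveal several times more positives, though the gain may vary between assays. Neat duplicates would share that failure, and fresh nasal swabs would probably repeat it, while the plasmid control looked perfect.

The laboratory should therefore test every extract both neat and diluted, using 5 µl in 45 µl of water. That takes about three plates weekly. Call a ewe positive if either well gives the correct melt peak on a valid plate, and otherwise report not detected, which does not exclude carriage. Dilution-only positives, or shifts well under the expected 3.3 cycles, will show how much inhibition is present.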